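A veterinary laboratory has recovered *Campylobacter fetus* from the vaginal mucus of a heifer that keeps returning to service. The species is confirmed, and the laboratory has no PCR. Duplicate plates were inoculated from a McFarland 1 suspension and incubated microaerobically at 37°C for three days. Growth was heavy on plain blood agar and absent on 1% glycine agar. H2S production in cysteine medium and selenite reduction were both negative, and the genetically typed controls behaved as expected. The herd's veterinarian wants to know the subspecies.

The usual approach calls growth on 1% glycine subsp. *fetus* and no growth subsp. *venerealis*. Its flaw is that some *venerealis* strains also grow at 1%. Whether that matters here follows from how a plate result arises.

1. Each strain tolerates glycine up to some limit. A viable inoculum grows when the plate's concentration does not exceed that limit.
2. A single plate therefore gives only a bound. Growth at 1% means that the limit is at least 1%, and failure means that it is lower.
3. The limit for *venerealis*, including biovar intermedius, can reach 1.1%, whereas *fetus* generally tolerates more. A limit of at least 1% fits either subspecies.
4. H2S and selenite cannot settle the matter when both are positive, because intermedius shares those reactions with *fetus*.
5. Calling *fetus* thus requires clear growth above 1.1%. For an isolate that grows at 1%, you would find its limit on duplicate plates at, for example, 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v). That spacing is unvalidated and the cutoff rests on limited evidence, so you would check both with genetically typed controls.
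6. A limit below 1%, however, is necessarily below 1.1%. Plates containing more glycine would not change the interpretation.

The heifer's isolate falls under step 6, because it did not grow at 1%. Heavy growth on plain agar shows that the inoculum was alive, and the controls show that the medium worked. The negative H2S and selenite reactions agree with this reading and indicate the classical form.

The usual reading is right, and no extra concentrations are needed. Report presumptive classical *C. fetus* subsp. *venerealis*, stating that 0 and 1% glycine were tested. Refer the isolate for genetic confirmation, as with any presumptive *venerealis*, and follow local notification rules for bovine genital campylobacteriosis.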